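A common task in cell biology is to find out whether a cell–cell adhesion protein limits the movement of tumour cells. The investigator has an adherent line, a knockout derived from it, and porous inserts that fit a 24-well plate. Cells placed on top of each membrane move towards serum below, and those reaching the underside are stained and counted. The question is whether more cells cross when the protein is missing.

The control cells must have junctions at the moment the gradient begins. Starving them in a flask, trypsinising them and placing them straight above serum removes the very structures being tested. Separated controls can then cross as readily as knockouts, making the protein appear irrelevant. Sparse seeding has the same effect, because the cells have no neighbours to bind. The remedy is to seed densely and carry out the starvation on the membrane.

1. Detach both genotypes and wash out the serum. Resuspend in serum-free medium lacking insulin and IGF1, since these can suppress junction formation.
2. Seed so that neighbours touch. Multiply membrane area by a starting density of 120,000 cells/cm², which gives about 40,000 cells for a 6.5 mm insert with 8 µm pores.
3. Incubate for 12 hours with 100–200 µL of serum-free medium above and 600 µL below. Extending this to 24 hours can widen the difference.
4. Fix a spare insert to measure any crossing so far. Move the others, undisturbed, into wells containing 10% serum, leaving the upper medium serum-free.
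5. Fix after about 6 hours for fast lines or 10–24 hours for slow ones. Wipe the upper face, then stain and count the underside.
6. Divide the knockout count by the control count from the same experiment.

For an unfamiliar line, first choose a density and settling time at which controls stay viable and show α-catenin or the relevant cadherin at their borders. A ratio near one cannot be interpreted without this confirmation.

The evidence that density and settling matter comes from NECTIN1 in one melanoma background, so test it in other systems. Run both genotypes at high and low density, with and without settling, holding total starvation constant. If contacts supply the restraint, sparse or unsettled controls should move towards the knockout level.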